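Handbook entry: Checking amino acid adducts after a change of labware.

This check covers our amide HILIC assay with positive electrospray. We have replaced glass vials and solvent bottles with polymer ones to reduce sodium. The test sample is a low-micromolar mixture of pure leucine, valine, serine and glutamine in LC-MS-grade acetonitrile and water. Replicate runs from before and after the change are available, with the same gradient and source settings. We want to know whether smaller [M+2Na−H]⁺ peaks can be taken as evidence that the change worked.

Yes, they can. Adduct area is roughly proportional to recovery × ionization efficiency × adduct fraction. In plasma extracts, abundant sodium elutes as a broad, strongly suppressing band, and removing most of it can enlarge the adducts of polar amino acids eluting behind it. This sample contains pure standards in clean solvent, with only traces of sodium. There is no heavy salt band to relieve, so efficiency should stay about the same and less sodium should mean less adduct.

1. Confirm that both sets of runs used the same concentrations and injection volume. A smaller amount injected would shrink the peaks regardless of sodium.
2. Check that retention times and peak shapes agree. Drift changes the solvent composition at elution and can alter the response.
3. Integrate [M+H]⁺ and [M+2Na−H]⁺ separately for each amino acid, using consistent boundaries. Separate areas let you distinguish reduced adduct formation from a general loss of signal.
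4. Inspect solvent blanks at the same masses and times. New plastics can contribute background peaks that should not be counted as analyte.
5. Divide the mean adduct area after the change by the mean before it. Expect a ratio below one if the glass was an important sodium source, including for late-eluting serine and glutamine.
6. Calculate the same ratio for the protonated ions. These should hold steady or rise somewhat. If both ion forms fall together, check sample preparation and instrument sensitivity.
7. Compare the adduct decrease with the scatter among replicates. Accept the change as effective when the decrease clearly exceeds that scatter and the protonated signals are maintained.
8. Record the areas and labware lots, so that any later rise can be traced. If adducts have not fallen, look for sodium in the water, additives or tubing.

No suppression mapping is needed for this check.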